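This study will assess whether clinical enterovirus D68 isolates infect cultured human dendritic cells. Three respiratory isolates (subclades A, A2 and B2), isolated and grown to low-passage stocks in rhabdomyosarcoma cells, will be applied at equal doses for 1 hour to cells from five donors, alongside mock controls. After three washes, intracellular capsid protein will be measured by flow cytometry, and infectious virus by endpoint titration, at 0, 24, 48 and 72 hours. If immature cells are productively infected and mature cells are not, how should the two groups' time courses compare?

Let's sketch both groups from time zero, where any capsid or infectivity is inoculum that survived washing. Productive infection has to add to that baseline.

We might worry that growth in rhabdomyosarcoma cells has changed which cells the isolates enter, for example by selecting heparan sulfate binding. To mislead us, such variants would have to dominate the stocks and be responsible for dendritic cell infection. Low passage makes that less likely, especially across three separate isolates, and sequencing can check it. Both groups also receive the same stocks, so this bears on extrapolation to patients more than on our comparison.

Timing matters a little too. A replication cycle takes roughly 6 to 10 hours, so capsid-positive cells could peak and begin dying before our 24-hour sample. Released virus should outlast them, but an extra sample at about 8 hours would help.

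We therefore expect immature cultures to show titres rising above baseline, most likely by 24 hours, then levelling off or falling as susceptible cells die or become resistant. Their capsid-positive fraction should rise early and may decline thereafter. Mature cultures should show flat or falling titres, with capsid staining near mock levels or fading from its initial value. The rise in infectious virus is the decisive difference.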